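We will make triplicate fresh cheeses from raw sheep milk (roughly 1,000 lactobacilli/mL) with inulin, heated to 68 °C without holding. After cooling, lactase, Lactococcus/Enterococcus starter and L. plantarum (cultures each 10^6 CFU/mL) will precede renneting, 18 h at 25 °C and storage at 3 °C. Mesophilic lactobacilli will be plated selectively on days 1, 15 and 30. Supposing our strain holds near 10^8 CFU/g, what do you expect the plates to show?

Selective plates will also count native lactobacilli, so could these inflate the apparent survival? They start at roughly 1,000/mL, a thousandth of the inoculum, and heating to 68 °C will reduce them further. Survivors then share the same curd concentration and 18 hours of growth as the added strain, competing with it and the starter, and will multiply little at 3 °C. Even if they kept their original share, they would contribute only about 10^5 CFU/g, far below plating error at 10^8.

The plates should show about 10^8 CFU/g on days 1, 15 and 30, essentially all of it your L. plantarum.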